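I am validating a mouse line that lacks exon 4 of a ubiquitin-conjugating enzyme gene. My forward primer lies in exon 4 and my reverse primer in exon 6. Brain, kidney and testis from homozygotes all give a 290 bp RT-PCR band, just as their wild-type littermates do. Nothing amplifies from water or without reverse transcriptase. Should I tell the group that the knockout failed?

Reporting failure now would treat band size as proof of identity and could condemn a good line. A retrocopy, a spliced mRNA reinserted elsewhere in the genome, can retain both primer sites after exon 4 is deleted. Its RNA would give 290 bp and leave your controls clean.

Start by searching the reference and other mouse assemblies with the spliced mRNA. Align any intronless hits with your gene, and choose an enzyme that cuts only the parental amplicon. Run cut and uncut products from both genotypes, with pure parental product to show that digestion is complete. If fragments appear in wild types and vanish in homozygotes, the intact transcript is gone, even though a full-sized band remains.

Heteroduplexes also resist cutting, so sequence several clones of that remaining product and match each to a locus. Copy-specific variants explain the band, whereas truly parental sequence points to contamination, misgenotyping or incomplete deletion. Before announcing a null, also use primers flanking the deletion to check for transcripts that skip exon 4.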